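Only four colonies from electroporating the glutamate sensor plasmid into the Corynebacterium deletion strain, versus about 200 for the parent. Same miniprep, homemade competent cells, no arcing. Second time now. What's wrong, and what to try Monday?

Most likely the deletion strain makes poorer competent cells, through altered growth or cell wall. Next is sensor toxicity in that background. On Monday, transform both strains with sensor and empty vector side by side.

- If both plasmids do badly in the mutant, remake its cells in BHI with 0.5 M sorbitol, harvesting in early exponential phase and halving any glycine or isoniazid.
- If only the sensor does badly, use a weaker or tightly inducible promoter.

For C. glutamicum, use 0.5 to 1 µg DNA, add prewarmed medium straight after pulsing, heat shock at 46 °C for 6 minutes, recover for 2 hours at 30 °C and plate everything. Failing that, plasmid isolated from the parent bypasses restriction.

Restreak your four colonies and sequence their plasmids, since one correct clone is enough.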